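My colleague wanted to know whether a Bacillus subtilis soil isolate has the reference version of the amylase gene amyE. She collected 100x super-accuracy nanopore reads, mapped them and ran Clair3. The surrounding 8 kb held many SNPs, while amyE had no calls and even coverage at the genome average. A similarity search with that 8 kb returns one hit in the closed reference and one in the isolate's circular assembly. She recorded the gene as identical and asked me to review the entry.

Her entry is sound. An empty call list becomes misleading when a gene lies in a long repeat that is also crowded with variants. Reads from a second copy can then land on the gene and dilute a true allele until the caller overlooks it, all without disturbing coverage.

That process needs a second copy, and the search finds this region only once in both the reference and the isolate. Its reads have no competing destination, and there is no related locus to contribute stray ones. The many SNPs around amyE do not change the verdict, because Clair3 generally copes well with dense variation in unique sequence.

The ordinary standard therefore applies: accurate reads cover the whole gene at good depth, and the caller finds no differences. I would not ask her to select reads by their flanks or to run a second caller. I approved the statement that amyE matches the reference, and she can file it with the reference accession, depth and software versions as usual.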